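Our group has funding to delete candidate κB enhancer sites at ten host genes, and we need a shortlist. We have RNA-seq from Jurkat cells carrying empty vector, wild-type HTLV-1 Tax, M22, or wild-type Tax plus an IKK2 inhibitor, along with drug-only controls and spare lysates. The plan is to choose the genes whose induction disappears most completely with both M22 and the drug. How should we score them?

A useful score follows from splitting the loss into two factors. For each gene, let W be its fold change with full wild-type Tax, B its fold change under blockade, and E its unblocked fold change at the blocked sample's Tax protein level. Then:

(B − 1)/(W − 1) = [(E − 1)/(W − 1)] × [(B − 1)/(E − 1)].

Your plan ranks the left side. Yet the first factor reflects only Tax dose, and in T cells Tax can become unstable without NF-κB activity, regardless of promoter or transcript level. M22, inhibitors and dominant-negative IκBα all share that factor. A gene that merely needs abundant Tax could top your list and waste a deletion.

Rank by the second factor instead. Because reports of Tax depletion conflict, first check your lysates on an unsaturated western. If Tax is level, E equals W. Otherwise, sequence uninhibited cells given progressively less wild-type plasmid, with total DNA unchanged, and interpolate each gene's E against measured Tax.

Set aside genes with E near one as unresolved. Choose those scoring far below one, since scores around one need no explanation beyond lost Tax.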